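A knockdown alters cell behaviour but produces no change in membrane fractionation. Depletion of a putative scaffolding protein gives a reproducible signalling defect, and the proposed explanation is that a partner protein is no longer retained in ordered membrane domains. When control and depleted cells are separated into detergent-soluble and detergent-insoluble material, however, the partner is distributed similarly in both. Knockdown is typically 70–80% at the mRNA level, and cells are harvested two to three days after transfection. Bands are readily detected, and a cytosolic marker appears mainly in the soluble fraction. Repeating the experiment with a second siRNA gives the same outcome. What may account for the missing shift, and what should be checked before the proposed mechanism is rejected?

Most likely, the fractionation cannot see the proposed change. A detergent-insoluble pellet contains cytoskeleton, nuclei and aggregates as well as resistant membranes, and a soluble cytosolic marker shows only that the cells lysed. The explanations, in order of likelihood, are these:

- The assay does not report lipid-dependent association. Check that flotillin or caveolin is insoluble and transferrin receptor soluble, then titrate Triton X-100 from about 0.1 to 1% on ice at a fixed detergent-to-protein ratio. Flotation through a 40/30/5% sucrose gradient separates resistant membranes from other insoluble material.
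- Too much scaffold remains. The mRNA reduction says little about a stable protein, and enough may survive to retain the partner despite impaired signalling. Blot the scaffold in both fractions and, if necessary, retransfect and harvest at four to five days, or use a knockout.
- The association is weakened, but the extraction temperature hides it. Even weakly held protein can pellet at 4°C, while 37°C releases even strongly held protein. If the partner is mostly insoluble in the cold, add an intermediate temperature. The right one depends on the system, so pilot several around 20°C on control cells, choose one where the partner just begins to dissolve, and compare at that fixed temperature and time in a controlled block.
- The relevant pool is small or transient. Retention may matter only at the plasma membrane or during signalling, so sample before and shortly after stimulation, and isolate the surface pool if possible.
- The measurement hides a modest shift. Load equal cell equivalents, check linearity with a dilution series, and calculate the insoluble share of the total across at least three experiments.
- The scaffold acts differently. It may control the partner's activation or interactions while a lipid anchor or another protein determines its location.

The quickest discriminating experiment is to fractionate control, depleted and cholesterol-depleted cells together (5 to 10 mM methyl-β-cyclodextrin for 30 minutes at 37°C, without serum), blotting for scaffold, partner and markers. If the markers do not move, the assay needs work. If they move but the partner does not, its insolubility probably reflects something other than ordered lipids. If the partner moves with cholesterol depletion but not with near-complete scaffold loss, even at the intermediate temperature, the retention model is weakened.

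Detergent resistance is only a proxy for organisation in living cells, so confirm with an intact-cell method such as FRAP or single-particle tracking before rejecting the mechanism. Rescue with an siRNA-resistant construct would secure the signalling phenotype either way.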